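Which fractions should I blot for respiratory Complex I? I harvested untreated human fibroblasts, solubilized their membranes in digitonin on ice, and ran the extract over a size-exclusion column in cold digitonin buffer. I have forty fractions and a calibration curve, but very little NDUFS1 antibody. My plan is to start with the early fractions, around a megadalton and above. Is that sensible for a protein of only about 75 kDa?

Yes, start with the early fractions. NDUFS1 should travel with the assembled enzyme, which is about a megadalton before you count bound detergent and lipid.

You would look at monomer size if the cells had been fixed with formaldehyde and then extracted in SDS. That detergent separates any subunits lacking covalent links, and Complex I, which projects into the matrix, can come apart even after fixation strong enough to preserve cytosolic complexes. Your sample stayed in cold digitonin, which leaves the ordinary contacts between subunits in place. Its survival therefore does not depend on crosslinking.

Use your curve to locate the megadalton region, and blot alternate fractions from just after the void through that region and a little beyond. Then fill in around the strongest signal. Include a lane of input extract to show that the antibody works. Digitonin also preserves respiratory supercomplexes, so much of the signal may appear earlier than you would expect for Complex I alone. Report the size as an apparent mass.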